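The cuticle of a nematode is tough enough that protocols often soften it by warm protease digestion. The RNA recovered afterwards can be plentiful but broken, probably because nucleases act during the slow lysis. Its short fragments need not have existed in the living worm.

An untreated air filter can also misrepresent its source. Trace drugs collected on it are partly lost as sampling proceeds, probably by surface degradation, so the air seems cleaner than it was. Both analyses faithfully describe a sample that has changed since collection.

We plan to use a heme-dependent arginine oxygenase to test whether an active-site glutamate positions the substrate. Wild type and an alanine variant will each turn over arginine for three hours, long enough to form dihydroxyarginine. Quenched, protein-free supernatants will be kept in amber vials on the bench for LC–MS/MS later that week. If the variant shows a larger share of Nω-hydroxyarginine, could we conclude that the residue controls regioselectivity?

The vials may combine both errors. Dihydroxyarginine is lost on standing, like the drug on the filter, and its remains are still counted, like the RNA fragments. A variant that merely made more dihydroxyarginine could thus show more Nω isomer, and the residue would be assigned a role that it does not have.

The conclusion would be premature, because the doubly hydroxylated product can revert to monohydroxyarginine without enzyme, and this is a probable source of the Nω form. Measure both reactions straight after protein removal, resolving the isomers by diagnostic fragments. With an internal standard present, remeasure the same vials after hours, a day and a week to see which isomer accumulates as dihydroxyarginine goes. Attribute a change in regioselectivity to the mutation only if the extra Nω isomer precedes the dihydroxy product or clearly exceeds what its decay could supply.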